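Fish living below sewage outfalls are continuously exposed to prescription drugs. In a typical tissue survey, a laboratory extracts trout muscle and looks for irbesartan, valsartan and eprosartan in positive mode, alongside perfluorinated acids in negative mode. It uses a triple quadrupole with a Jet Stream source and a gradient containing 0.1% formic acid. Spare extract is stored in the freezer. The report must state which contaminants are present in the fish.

A hurried report could list sartans as undetected when the same instrument was capable of measuring them. With formic acid, most of these drugs may yield only about a tenth of the [M+H]+ signal available with 1 mM ammonium fluoride. Healthy perfluorinated acid peaks offer no reassurance, because that class is only mildly affected by the choice.

Compare the additives before reporting. Prepare a mixed standard near 5 ng/mL, low enough for a 2 µL injection to stay linear after a tenfold rise. Inject it several times in each mobile phase, with a thorough flush between phases and broad acquisition windows. The ratio of mean areas, fluoride over formic acid, gives each analyte's gain. This check matters because the expected size is not established across instruments or for every sartan.

If fluoride lets the weaker sartan transitions reach a signal-to-noise ratio of 10 at lower concentrations, recalibrate and rerun the stored extracts with it, keeping both polarities in one method. Tissue can still suppress ionization, so use labeled surrogates and check that a spike into finished extract adds 80–120% of the area it gives in solvent.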